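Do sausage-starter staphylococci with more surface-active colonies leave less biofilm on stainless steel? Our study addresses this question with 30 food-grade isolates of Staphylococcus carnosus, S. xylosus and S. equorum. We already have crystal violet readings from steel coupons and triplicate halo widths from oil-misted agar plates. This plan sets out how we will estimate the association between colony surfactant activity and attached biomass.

The predictor must be settled before any model is fitted. Halo width combines activity with the ability to travel across agar. If one species makes poorly soluble peptides that remain at the colony, its isolates could be scored too low as a group, creating or concealing a relationship with biofilm. Triplicates offer no protection. The solubility explanation is unconfirmed and the usual error is unknown, so we will measure colony extracts for the whole panel.

First, we will grow three independent cultures per isolate as 5 µL spots on duplicate 1.5% tryptic soy agar plates, all for the same time. We will oil one set, image it straight away and record the distance between colony edge and halo edge.

Second, we will suspend each unoiled colony in 500 µL of sterile water, vortex for 10 seconds and equalize optical densities where colony sizes vary. We will pipette 20 µL onto flat Parafilm and record the diameter at one minute, including water, 1% SDS and a nonproducer extract in each session.

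Third, we will compute S = (sample − water) / (SDS − water). If high values bunch at a ceiling, we will run twofold dilutions and model all isolates at a common dilution.

Fourth, we will rank the isolates by each measure, allowing ties within replicate error, and graph S against halo width. Conflicting isolates will be repeated and kept in the dataset. Only those negative in both assays will be classed as inactive.

Finally, we will regress mean biofilm signal on mean S, with species as a covariate and one point per isolate. A separate model will use halo width to examine reach. We will not merge the predictors. An association found only with halos will not be taken as evidence that more active colonies leave less biofilm. Conclusions will concern water-recoverable activity, since extraction may be incomplete and neither assay gives peptide concentration.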